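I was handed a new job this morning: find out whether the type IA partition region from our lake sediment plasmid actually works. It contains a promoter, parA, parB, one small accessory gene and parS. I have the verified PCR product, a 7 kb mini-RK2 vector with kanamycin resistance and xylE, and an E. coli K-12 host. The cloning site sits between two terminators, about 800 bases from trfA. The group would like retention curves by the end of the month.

Those 800 bases bother me. Type IA ParB loads at parS and can travel several kilobases, silencing genes as it goes, so trfA is well within reach. The terminators stop transcription but will not stop ParB, and a spacer would be a gamble. If replication suffers, I could write off a perfectly good cassette.

I need LacI bound on both sides as a roadblock, which above all means putting lacIq on the plasmid. Operators that depend on chromosomal lacI may leave the construct about as unstable as empty vector. Extra repressor can decide whether a small minority or most of the cells keep it.

1. I will confirm that the empty vector disappears quickly, since mini-RK2 can be very stable. If it persists, I can weaken the trfA promoter and repress it with KorA and KorB, leaving out IncC.
2. I will assemble a symmetric, high-affinity lac operator, a cloning site, the whole operon with its promoter and accessory gene, parS, another cloning site and a second such operator.
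3. I will add lacIq to the backbone, keeping the origin, trfA, kanamycin marker and xylE outside the operators too.
4. I will prepare four plasmids, covering empty and loaded vector with and without lacIq.
5. I will passage three independent cultures of each without antibiotic or lac inducers, since inducers release LacI.
6. At 0, 20 and 40 generations, I will plate nonselectively and divide XylE-positive colonies by total colonies, verifying the color scoring by replica plating.
7. I will measure copy number by qPCR to look for disturbed replication.

If the cassette helps only when lacIq is present, spreading was probably masking its activity. That would still be an inference, because retention does not measure spreading. The design has had little testing, so another host would need all four plasmids again.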